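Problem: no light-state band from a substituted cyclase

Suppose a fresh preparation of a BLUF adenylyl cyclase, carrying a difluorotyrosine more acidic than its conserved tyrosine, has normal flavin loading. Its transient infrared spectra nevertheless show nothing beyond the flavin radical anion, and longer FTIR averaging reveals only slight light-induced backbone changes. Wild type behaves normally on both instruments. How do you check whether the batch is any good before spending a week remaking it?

Test the batch for catalysis under uninterrupted blue light. Purified OaPAC with 2,3-difluorotyrosine at position 6 has these symptoms despite a catalytic efficiency close to wild type. In another cyclase, treat this as a possibility to check.

The explanation is uncertain. A scarce light state might accumulate, a dark-active population might cancel from the difference spectrum, or infrared conditions might alter the protein's behaviour. Further averaging will not tell you whether it makes cAMP.

1. Assemble a coupled reaction in which released pyrophosphate drives NADH oxidation. Add known pyrophosphate to a spare cuvette to calibrate the response and check that coupling is fast enough.

2. Set up six conditions at saturating ATP: variant, wild type and no enzyme, each dark and continuously illuminated. Use 1 μM enzyme and shield the dark samples from room light. This is the decisive comparison.

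3. Follow absorbance at 340 nm, subtract the matching blank slope and convert to turnover. Keep the absolute dark values, since the variant may have some activity unlit.

4. If it turns over, repeat at ATP concentrations below and above KM and fit the Michaelis–Menten equation. Quote kcat as well as KM. Their ratio can look normal even with about half the turnover.

5. On a separate aliquot, compare the dark flavin spectrum with one under sustained illumination, initially about 500 μW at 455 nm for 20 s. Note even a slight red shift. Support for this indicator is limited, so check it against step 3 and do not estimate efficiency from its size.

If wild type fails to respond, repair the assay. If wild type responds and the variant stays at background, report no activity to that detection limit under those conditions. Otherwise keep the batch, calling it photoactive if light speeds it up or constitutively active if it works equally either way.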